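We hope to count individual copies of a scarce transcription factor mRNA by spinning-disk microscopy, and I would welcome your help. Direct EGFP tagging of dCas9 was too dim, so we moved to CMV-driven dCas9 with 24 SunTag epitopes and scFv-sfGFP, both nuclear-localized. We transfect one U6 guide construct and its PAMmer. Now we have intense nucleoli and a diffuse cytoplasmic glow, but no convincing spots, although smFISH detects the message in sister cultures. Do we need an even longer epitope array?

A longer array would brighten unbound protein along with everything else. Your first problem is probably the balance between guide and dCas9. A lone U6 cassette can leave most CMV-expressed protein empty, and that excess settles in nucleoli and spills into the cytoplasm. Keep your tag and concentrate on the first two steps below.

1. Supply more guide from a six-cassette plasmid. Select three sites on the message and devote two cassettes to each. Every cassette needs its own U6 promoter, spacer, scaffold and Pol III terminator. An improved scaffold may not replace the extra copies. Three occupied sites can recruit up to 72 fluorophores.

2. Make less dCas9 by placing it under Tet-On control. Try about 1 µg/mL doxycycline, given 12 hours ahead of transfection, and settle on a dose that shows nuclei without cytoplasmic glow when guide is omitted.

3. When cloning, connect the units through unique Gibson linkers and add an independently expressed mCherry. Use a recombination-deficient host and check that all six survive. Prepare smaller versions with one and three cassettes, along with corresponding non-targeting controls.

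4. Transfect with all three matching PAMmers, since guide alone relocates the protein only partly. Look for spots after roughly 24 hours.

5. Measure around 100 red cells in each group. Divide mean cytoplasmic intensity by mean nuclear intensity after subtracting background from both, and compare with the control of equal cassette number. If nucleoli still dominate, revisit guide supply and induction before changing sites.

6. Before counting spots, verify that they coincide with smFISH and weaken with PAM-proximal mismatches. Distal mismatches may be tolerated and make poor controls. Check also that labeling leaves the transcript and its protein at normal levels.

The case for more cassettes rests largely on abundant messages in one cell line, so use your smaller constructs to find out what your system needs.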